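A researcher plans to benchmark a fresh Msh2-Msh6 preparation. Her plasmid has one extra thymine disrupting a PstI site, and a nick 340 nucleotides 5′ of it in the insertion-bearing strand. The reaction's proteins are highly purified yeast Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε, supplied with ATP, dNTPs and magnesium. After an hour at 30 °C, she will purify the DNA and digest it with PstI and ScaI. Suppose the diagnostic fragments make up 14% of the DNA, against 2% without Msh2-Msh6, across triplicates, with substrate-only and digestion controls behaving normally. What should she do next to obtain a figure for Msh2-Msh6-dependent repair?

PstI cleavage reports repair only if the site has become an intact duplex. Here the nick is in the strand carrying the extra thymine, so excision from the nick removes the insertion, and copying the continuous strand restores the recognition sequence. ScaI supplies the second cut that produces the diagnostic fragments. Excision alone would leave the site single-stranded and essentially resistant to PstI, so unfilled gaps should not be counted as product.

Two familiar repair proteins are absent, Mlh1-Pms1 and ligase. The endonuclease is needed when the nick lies 3′ of the lesion, but this nick lies 5′, allowing Exo1 to travel directly towards the insertion with stimulation from Msh2-Msh6. Polymerase ε, supported by PCNA, RFC and RPA, can fill a tract of several hundred nucleotides. Ligation is unnecessary for the readout, because a remaining nick away from the site does not prevent digestion.

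The site could also be restored without mismatch recognition, if Exo1 occasionally excised past it unaided and the polymerase followed. That route is available in the reaction lacking Msh2-Msh6, so it is included in the 2%, along with any plasmid that was cleavable from the start. A nuclease introduced with the fresh preparation would escape that subtraction, but it would have to drive removal of at least 340 nucleotides on a substantial share of molecules. With highly purified proteins and no reported sign of degradation, that is too remote to justify another experiment for a routine benchmark. Incomplete digestion is likewise an unlikely source of error, since the digestion controls behaved normally.

She should subtract the background from the data she already has: 14% minus 2% gives 12% of the substrate repaired in an Msh2-Msh6-dependent manner in one hour at 30 °C. She can report that figure with the uncertainty of the difference calculated from her triplicates. It is a sound endpoint measure under these reaction conditions, and she can be confident in using it without further treatment of the DNA.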